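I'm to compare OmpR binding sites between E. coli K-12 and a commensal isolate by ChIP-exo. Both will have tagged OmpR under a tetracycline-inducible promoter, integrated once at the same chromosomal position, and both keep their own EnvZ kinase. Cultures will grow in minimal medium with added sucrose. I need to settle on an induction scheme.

Plasmid copy number can't trouble me, since the constructs are single integrations. But I'm supplying a protein that another enzyme has to activate, and equal supply needn't mean equal activation. Two EnvZ systems could leave me with different amounts of phospho-OmpR behind identical Western bands.

Streptococcal CovR can differ about fivefold in phosphorylation between strains, with sites going undetected at either extreme. If that carries over, I'd mistake a signalling difference for gained or lost targets. The record across labs is mixed, so I must find out for OmpR.

I'll run each strain, in replicate, at a dose that restores porin regulation and at four times that dose. Every condition gets a Phos-tag measurement on cold, unboiled extract, beside a heated control. Using one set of thresholds, I'll score a site as shared when both strains show it at either dose. I won't read activity from the number of peaks. I'll compare enrichment at individual sites, promoters separately from the rest, and ask whether the gaps follow dose and measured phosphorylation.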